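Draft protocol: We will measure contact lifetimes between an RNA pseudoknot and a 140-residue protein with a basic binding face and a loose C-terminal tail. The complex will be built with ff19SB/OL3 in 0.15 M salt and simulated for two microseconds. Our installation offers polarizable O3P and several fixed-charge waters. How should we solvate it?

Comments: This step joins separately developed models, whose attractions need not balance. Where the solvent competes too strongly for a molecule's contacts, weakly held regions come apart.

That is probably why O3P with ff19SB/OL3 can disorganize bound proteins within hundreds of nanoseconds. Your tail would be vulnerable early, and lifetimes could come out too short. OPC can also mislead: some complexes survive 500 ns in it, but microsecond runs can disrupt intricate RNA folds and, on limited evidence, interfaces.

1. Use fixed-charge water with matching ion parameters and at least 10 Å of padding.
2. Prepare both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, and run about four 500 ns replicas of each before extending.
3. Calculate protein and RNA RMSD separately, and inspect mobile regions for unraveling before crediting them as sampling.
4. Compare interface and pseudoknot tertiary contacts between the setups over the full two microseconds.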